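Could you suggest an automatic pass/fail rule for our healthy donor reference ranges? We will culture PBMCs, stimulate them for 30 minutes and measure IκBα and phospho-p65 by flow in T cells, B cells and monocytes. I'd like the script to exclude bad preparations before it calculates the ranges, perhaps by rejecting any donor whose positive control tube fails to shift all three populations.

Base the rule on two positive tubes, since a single one could reject good donors. After 30 minutes at 37°C, 50 nM PMA shifts practically all T and B cells without ionomycin, but doesn't robustly shift monocytes. Ultrapure LPS at 100 ng/mL strongly activates monocytes, and neither of the other two.

Have the script look for falling IκBα and rising phospho-p65 relative to each lineage's vehicle values. Pass a preparation when essentially all its T and B cells shift with PMA alone and its monocytes shift clearly with LPS.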